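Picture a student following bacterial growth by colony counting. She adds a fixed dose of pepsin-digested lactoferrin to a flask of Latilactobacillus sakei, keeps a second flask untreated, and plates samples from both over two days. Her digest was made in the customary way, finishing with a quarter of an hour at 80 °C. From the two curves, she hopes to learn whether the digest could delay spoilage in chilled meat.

Now, if those curves overlap, has she shown that digestion yields nothing useful? She has not, because colony counts, like optical readings, register only the activity that survived preparation. Heat inactivation can leave such a digest with roughly a twentieth of its potency, so an otherwise effective dose may do nothing. You may object that lactoferricin is heat-stable. It is, but she added a mixture, and other fragments may be doing the work.

She should split a fresh digest, heat one part, and inactivate the pepsin in the other by slowly titrating with 1 M NaOH to a stable pH of 8.0. After matching pH and salt, she freeze-dries both whole and sets up flasks at twofold dose steps, expressed as starting protein. Intact lactoferrin and a salt-matched enzyme blank get flasks too.

Then she finds the lowest dose that meets one chosen inhibition endpoint. If heated material needs at least four times as much across independent digests, heat is the likely culprit. She needs this check because the evidence is slim and the size may vary. And she must still test in meat, including any cooking after addition.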